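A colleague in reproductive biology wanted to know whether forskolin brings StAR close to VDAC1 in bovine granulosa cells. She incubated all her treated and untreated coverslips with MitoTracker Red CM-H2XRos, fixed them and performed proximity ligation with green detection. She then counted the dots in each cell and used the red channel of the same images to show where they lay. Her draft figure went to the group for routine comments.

The overlays are useful, but the counts should be repeated. Loading this MitoTracker before fixation can reduce proximity ligation spots, and the loss need not be equal across treatments because uptake depends on membrane potential. She should grow parallel coverslips for each treatment and process them together, counting dots only on those given no MitoTracker. The stained partners should supply localization and mitochondrial content, with immunofluorescence preferred for content if potential differs. Evidence on the size of the loss is scant, so she cannot rescale her existing numbers without measuring it.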